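Fluorescent nucleotide labeling is meant to measure nicks in DNA: the more nicks, the brighter the DNA band on a gel. Some dye stocks, however, carry fluorescent impurities that run with the DNA. Unless they are removed first, their glow is counted as damage.

Gels are also used to check that yeast has secreted a complete protein. Here a truncated product can pass inspection, because attached sugars hold it back enough to disguise what proteases have removed. Both methods go wrong when the hoped-for molecule is assumed to be the only one that could run there.

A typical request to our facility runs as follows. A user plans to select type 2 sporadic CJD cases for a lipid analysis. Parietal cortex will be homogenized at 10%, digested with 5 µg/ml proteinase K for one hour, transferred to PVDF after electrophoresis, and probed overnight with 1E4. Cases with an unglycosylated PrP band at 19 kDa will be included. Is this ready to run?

Inclusion depends on one gel position, so whatever reaches that position will be admitted under the desired name. As with the dye, there is another possible source of signal, and as with yeast, it is a form of the protein itself. At 5–10 µg/ml, 1E4 can show a 19 kDa band in type 1 cases and in those with mainly protease-sensitive abnormal PrP. It probably prefers a shorter fragment that harsher digestion removes. The frequency is unknown, but your type 2 group could contain both kinds of case.

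We would therefore change the plan, because underdigestion can lower the apparent size and this blot cannot establish a type. No cleanup column or sequencing is needed. Digest equal aliquots with 0, 5, 10, 25, 50 and 100 µg/ml for one hour at 37 °C, and probe duplicate blots with 1E4 and 3F4. Find the doses at which a type 1 control reads 21 kDa, a type 2 control reads 19 kDa and non-CJD brain is blank, normally 50 µg/ml or more. Include only cases whose 19 kDa band remains there with both antibodies.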